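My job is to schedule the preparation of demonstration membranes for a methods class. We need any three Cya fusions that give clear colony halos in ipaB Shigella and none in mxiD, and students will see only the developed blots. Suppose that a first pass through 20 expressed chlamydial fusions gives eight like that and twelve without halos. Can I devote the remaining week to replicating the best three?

I'd be dropping candidates because a screen showed nothing, and a screen with blind spots throws out real cases that way. Several of the twelve might well be secreted, since halos sometimes fail to appear for no known reason. Calling them "no signal" would take liquid cultures, with release assessed in proportion to expression.

For that to hurt, however, my result would have to depend on finding every signal or on declaring one absent. I only need three visible halos. A fusion secreted solely in broth would be useless on a demonstration membrane, so no retest could change my selection.

The week can go to replicates. I'll take the three clearest, spot both strains side by side on fresh plates, and develop enough membranes for the class.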